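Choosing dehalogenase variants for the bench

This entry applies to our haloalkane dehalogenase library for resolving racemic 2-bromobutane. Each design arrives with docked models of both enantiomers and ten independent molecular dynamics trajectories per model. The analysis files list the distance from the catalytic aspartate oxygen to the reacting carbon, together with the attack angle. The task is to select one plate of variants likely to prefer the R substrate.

1. Look at what the reacting carbon carries, because this determines the calculation. Bulky or conjugating groups can make selectivity depend on interactions that appear only at the transition state, which calls for a large DFT cluster model. In 2-bromobutane, the carbon substituents are just methyl and ethyl, so use ordinary near-attack counting.
2. Apply the same distance and angle cutoffs to both enantiomers. Unequal definitions would create a preference of their own.
3. Calculate the fraction of qualifying frames for each enantiomer, discarding equilibration. Fractions allow runs of different lengths to be compared.
4. Rank designs by the R fraction divided by the S fraction. Treat this as a screening score, since separate simulations of bound substrates omit differences in binding affinity.
5. Compare the replicates and extend any that disagree, because one long-lived pose can dominate a short trajectory.
6. Fill the plate with high scorers whose R fraction is also substantial, since a selective enzyme must still turn over. Include the parent and measure selectivity by chiral GC to confirm the ranking.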